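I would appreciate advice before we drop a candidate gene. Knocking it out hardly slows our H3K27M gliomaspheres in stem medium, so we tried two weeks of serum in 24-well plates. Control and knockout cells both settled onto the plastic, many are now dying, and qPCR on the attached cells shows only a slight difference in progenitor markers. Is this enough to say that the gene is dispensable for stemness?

No, because the informative stage may still lie ahead. Controls can rebuild floating spheres after two to three weeks of die-off, while knockouts may never do so. Plan on at least four to five weeks in serum.

Restart with serum-naive cells in uncoated T25 flasks, since small wells may contain too few resistant cells. Put one million dissociated cells in each, using DMEM/F-12 plus 10% FBS without B27 or growth factors, and run stem-medium flasks alongside. I would replace half the medium twice a week, return all floating cells, and avoid splitting.

At weeks four to five, count spheres in ten random fields and multiply the mean by the ratio of flask area to field area. Do three independent experiments. At week ten, measure target protein and marker RNA in spheres and adherent cells separately. Your qPCR sampled only attached cells, where controls can switch the gene off and mimic knockouts.

This behavior is documented in few lines. If your controls remain sphere-free after a few months, choose another readout.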